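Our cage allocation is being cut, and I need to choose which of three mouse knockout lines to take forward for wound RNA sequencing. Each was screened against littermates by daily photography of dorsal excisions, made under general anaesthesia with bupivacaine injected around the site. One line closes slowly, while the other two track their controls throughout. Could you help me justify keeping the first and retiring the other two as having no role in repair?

A quick ranking would label two genes irrelevant when your screen may have been unable to see their effects. Local bupivacaine can depress closure for several days and bring normal littermates down to the pace of an impaired mutant. This can happen with every mouse dosed alike and every wound closing on time. Detecting one slow line does not show that the others escaped it.

Keep breeders or freeze sperm from both apparently normal lines. Record each as unresolved, with no difference detected under a drug that may mask one. Published findings are mixed, and masking may not occur in your hands, so base the decision on a direct check.

1. For each line, randomise mutants and littermates to bupivacaine or saline in the same surgical sessions. Have your vet choose alternative pain control for all arms, allowing for its own possible effects on healing.
2. Calculate f(t) as current wound area divided by initial area. Score each mouse by summing [f(t) + f(t+1)]/2 across daily intervals. Use the separate score for days 0–5 to judge early repair.
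3. Calculate (mutant − wild type) under saline minus (mutant − wild type) under bupivacaine, with a confidence interval based on mice. The screen supplies the variance for planning enough animals for this interaction.
4. Inspect the wild types. If they heal more slowly with the drug while the genotype gap contracts, the screen was probably concealing an effect.
5. Verify that each gene is expressed in your strain, and test a second background before claiming that it has no role in general.
6. Confirm any deficit by rescue, using protein and vehicle on paired wounds if the product is extracellular.

Then choose lines for sequencing by their early deficits in the saline arms.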